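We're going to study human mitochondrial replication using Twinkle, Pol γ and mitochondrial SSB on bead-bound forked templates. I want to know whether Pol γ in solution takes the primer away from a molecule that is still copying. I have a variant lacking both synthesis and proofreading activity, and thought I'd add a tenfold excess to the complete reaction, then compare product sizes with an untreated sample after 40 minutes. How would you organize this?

First establish when a loaded Pol γ stops with no other polymerase around. Assemble the forks, wash the beads, restore SSB and the reaction ingredients, and take samples from the earliest practical moment until growth ends. Every claim about taking the primer away must be judged against that curve.

Your untreated sample cannot serve this purpose, because its spare Pol γ can resume abandoned strands. The variant could make the 40-minute products much smaller merely by preventing those restarts. That happens in some helicase-coupled leading-strand systems, which is reason to check it with Twinkle.

Next, make sure the variant competes. Put it in before the forks are assembled and look for inhibition. If there is none, examine the protein preparation before interpreting any challenge.

Then run your complete reaction as a time course, adding buffer, variant or active Pol γ at the start of synthesis. Use several concentrations up to your tenfold excess, matching the two proteins at each. Size the strands on alkaline gels and graph length against time.

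Pay most attention to the early samples. Curves that initially overlap and then flatten at a length independent of variant concentration suggest that it waits for the resident to leave. Curves that separate immediately, with less growth at higher concentrations, make displacement a candidate. In that event, repeat both protein additions on washed beads and lay the results over your first curve.

Allow for products getting longer, too. If they do, assay Twinkle unwinding by itself with and without the variant. Don't substitute a Pol γ dissociation rate from a simple primed template for any of this, since a helicase can greatly extend a polymerase's stay.

Conclude that incoming Pol γ seizes the primer only if the variant ends synthesis on washed beads before it would have ended without competition.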